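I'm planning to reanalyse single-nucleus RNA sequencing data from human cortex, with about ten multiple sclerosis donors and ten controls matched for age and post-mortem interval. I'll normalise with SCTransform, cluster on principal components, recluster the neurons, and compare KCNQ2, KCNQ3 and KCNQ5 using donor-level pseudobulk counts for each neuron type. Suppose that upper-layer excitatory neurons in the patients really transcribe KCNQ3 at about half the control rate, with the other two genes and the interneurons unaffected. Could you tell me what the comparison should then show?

The first thing to consider is whether nuclei report the change you have supposed, since isolating them discards cytoplasmic messenger RNA. To hide a halving of transcription, nuclear KCNQ3 RNA would have to persist about twice as long in patients, and nothing here suggests that. Nuclear RNA is rich in nascent transcripts, so it is well suited to detecting a change in transcription. KCNQ3 is also a long gene that should give plenty of counts, provided intronic reads are included. The missing cytoplasm limits what you can say about total message or channel protein, but should largely cancel in a comparison of the same gene between groups.

I would also consider whether cell composition could distort the result, because upper-layer excitatory neurons can be depleted in multiple sclerosis. Having fewer nuclei reduces precision, but it does not itself reduce expression once each donor's pseudobulk is normalised for library size. A false halving would require a large shift between subtypes with very different KCNQ3 levels, which your comparison within neuron types largely guards against. One changed gene will hardly move the clustering either. Just sum the raw counts for pseudobulk and keep the SCTransform values for clustering.

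You should therefore see KCNQ3 at about half the control level in the patients' upper-layer excitatory neurons, a log2 fold change near −1. KCNQ2 and KCNQ5 should be near zero change, as should all three genes in interneurons. Individual donors may overlap, but ten per group gives you a reasonable chance of detecting an effect this large if the upper-layer clusters are well represented. Pooling all neurons would show a smaller decrease.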